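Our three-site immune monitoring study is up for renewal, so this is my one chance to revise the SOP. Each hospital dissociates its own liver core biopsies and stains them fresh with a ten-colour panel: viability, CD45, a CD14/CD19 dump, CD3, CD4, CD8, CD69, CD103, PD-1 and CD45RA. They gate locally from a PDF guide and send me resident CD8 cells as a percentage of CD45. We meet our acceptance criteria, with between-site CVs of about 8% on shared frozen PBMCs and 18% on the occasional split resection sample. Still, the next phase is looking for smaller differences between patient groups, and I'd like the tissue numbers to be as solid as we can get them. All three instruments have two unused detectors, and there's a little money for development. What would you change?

I'd first take CD14 out of the dump and give it a spare detector. Some liver CD8 T cells acquire CD14 from myeloid cells, and they tend to have a resident phenotype, so you may be discarding part of your target population. Their frequency varies between patients, which could blur or mimic a small group difference. Your CVs wouldn't reveal the loss because every site makes the same exclusion and blood has few of them.

Labs differ on how common these cells are, so your loss may be small. Check its size now by regating 20 or so existing files from across the sites without the dump, looking for dump-positive CD3+ CD8+ singlets with lymphocyte scatter. Confirm on fresh tissue with Fc block, separate CD14 and an FMO, then report resident cells with and without that subset.

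Your 18% is respectable for tissue, but I'd tighten it in this order:

- Gate centrally, blinded to patient group. Having all sites analyse the same ten files will show how much variation this removes. If gating must stay local, use a shared template with central review.
- Make resident cells as a percentage of CD8 T cells the primary readout if your question is about composition, since CD45 totals shift with neutrophil survival and blood contamination. For abundance, add counting beads and report cells per mg.
- Use the second detector for MAIT cells, which are plentiful in liver and mostly CD69+. MR1 tetramer is the most specific option, and bright CD161 is a cheaper approximation. Report CD69+ CD103+ and CD69+ CD103-negative cells separately.
- Standardise the rinse, dissociation method, any enzyme lot and time to processing, ideally under two hours. Share antibody lots and bead-based instrument targets.
- Set a minimum event count. Counting error alone gives a 10% CV with 100 resident cells and 5% with 400.

I'd spend the money on six to ten resections, sending each site duplicate needle cores to separate site effects from sampling variation. Run both panels on each digest to bridge old and new data, and use that variance to power the next phase. Recruit every patient group at every hospital, so site differences can't masquerade as biology.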